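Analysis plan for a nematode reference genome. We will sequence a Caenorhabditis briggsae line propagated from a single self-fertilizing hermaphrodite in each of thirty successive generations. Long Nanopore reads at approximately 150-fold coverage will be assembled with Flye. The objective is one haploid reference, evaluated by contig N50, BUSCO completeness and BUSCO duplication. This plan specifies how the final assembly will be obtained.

We will perform one assembly and retain all reads that pass routine quality control.

Redundant allelic contigs arise when an individual's two haplotypes differ enough to assemble separately. Where they persist after purging, as they can in wild tunicates, successive rounds of read removal and reassembly are an option. Thirty generations of selfing make this line nearly homozygous, so there is no divergent second haplotype to remove. Any remaining duplicates are probably true copies, and filtering their reads would put real sequence at risk.

The analysis will therefore follow the standard course.

1. We will run Flye on the full read set and polish the consensus.
2. We will screen out contigs from the bacterial food source and separate the mitochondrial genome.
3. We will report assembly length, N50 and BUSCO scores against the nematode dataset.
4. We will map reads back to inspect depth and confirm that joins are spanned.

Duplicated genes with normal read support will be retained, and this assembly will serve as the reference for annotation.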